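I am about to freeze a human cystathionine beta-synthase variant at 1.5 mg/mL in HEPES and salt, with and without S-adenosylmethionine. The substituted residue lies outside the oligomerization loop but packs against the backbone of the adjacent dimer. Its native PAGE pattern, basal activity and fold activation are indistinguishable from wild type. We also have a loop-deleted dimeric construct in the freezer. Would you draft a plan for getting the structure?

Prepare for free dimers as your main species. That backbone contact makes this an interface variant, and such a protein can pass all three of your tests while showing virtually no filaments on a grid. Dimers are themselves active and activatable, so tracing alone could discard your real sample.

1. Melt the variant, wild type and loop deletion together. Compute variant Tm minus wild-type Tm. A clear decrease reinforces the concern without proving disassembly.

2. Measure a dimer in the wild-type model and blob-pick at that size. Make the box 1.5–2 times its longest axis, add a tetramer-sized pick, and refine without helical symmetry.

3. Review micrographs and reference-free classes before enabling any tracing. Freeze wild type at 1.5 mg/mL in the same buffer. If only the variant lacks filaments, try a concentration series to probe weak association.

4. Confirm that the protein stays soluble with S-adenosylmethionine, then screen that condition independently, since short filaments may appear.

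Few variants have been imaged, and some interface changes preserve filaments, so let your grids overrule this expectation.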